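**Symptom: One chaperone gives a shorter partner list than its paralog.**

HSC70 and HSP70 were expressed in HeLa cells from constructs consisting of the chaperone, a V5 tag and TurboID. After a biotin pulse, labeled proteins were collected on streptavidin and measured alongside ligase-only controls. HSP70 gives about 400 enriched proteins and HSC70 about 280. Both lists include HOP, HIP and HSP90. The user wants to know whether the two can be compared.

**Assessment.** A shortage of HSC70 hits calls for new constructs when the bait traps partners through fused wild-type ubiquitin. In that design, HSC70 can lose almost all signal while HSP70 is unaffected, probably because chains built on the fused ubiquitin's lysine 48 trigger degradation. The remedy there is K48R ubiquitin in every bait.

These constructs label their neighbors with a biotin ligase and contain no fused ubiquitin, so there is nothing to mutate. Both also recover the expected co-chaperones. Keep them and carry out the standard proximity-labeling analysis.

**Action.**

1. Blot for V5 to confirm that both fusions are full length and similarly expressed. Unequal expression often changes list length.
2. Probe with streptavidin to compare labeling activity, and confirm that biotin concentration and pulse duration matched.
3. Check by immunofluorescence that the ligase-only control occupies the same compartments as the baits, so that it represents their background.
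4. Inspect agreement among biological replicates. One poor purification can push many real neighbors below the significance threshold.
5. Log-transform and normalize the intensities, treating missing values consistently. Test each bait against the ligase-only control at a 5% false discovery rate.
6. Take the proteins enriched with either bait and test HSC70 directly against HSP70, again correcting for multiple testing. Passing the cutoff for one bait and narrowly missing it for the other does not establish a preference.
7. Prioritize differences that recur in an independent experiment, and confirm the important ones with a binding assay.

**Interpretation.** If these routine checks pass, report the comparison. A moderate difference in list length is ordinary and does not justify recloning. Describe the hits as proteins near each chaperone, since labeling alone does not show that they are clients.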